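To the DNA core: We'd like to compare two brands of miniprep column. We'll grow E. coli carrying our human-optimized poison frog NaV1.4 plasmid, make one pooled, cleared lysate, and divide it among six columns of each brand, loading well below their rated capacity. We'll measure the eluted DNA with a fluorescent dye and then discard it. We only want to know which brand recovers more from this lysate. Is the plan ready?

Saturation would normally be my first question, but your light loading deals with it.

The plasmid does catch my eye, because long inserts can rearrange during bacterial growth, probably with the damaged versions outgrowing the intact one. This frog gene can do so even after routine optimization, and people who need a working channel may have to resynthesize it to differ as much as possible from the native DNA.

For that to mislead you, though, either the sequence would have to matter or the two brands would have to receive different DNA. You are measuring mass, and you split the lysate after growth has ended, so any rearranged molecules go equally to both. Go ahead with the plasmid you have, elute in equal volumes, and compare the mean recoveries.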